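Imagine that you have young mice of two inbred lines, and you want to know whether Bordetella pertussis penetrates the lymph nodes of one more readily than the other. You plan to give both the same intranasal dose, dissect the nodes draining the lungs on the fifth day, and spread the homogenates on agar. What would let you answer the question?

Think about how those colonies get onto the plate. You lift out a node with its capsule and some clinging tissue, and you grind it all together. Live bacteria from any part can grow.

Now, for some strains with working pertussis toxin, you get a hundred or more colonies per mouse, yet sections show bacteria only on the capsule or around the node. Those outer bacteria probably explain the colonies, although a few interior ones could escape a thin section. Would flow cytometry settle it? No, because bacteria found with B cells might have attached during digestion.

So you plate some nodes and section matched ones taken that day. Stain the bacteria and the B-cell and T-cell zones, scan whole sections at several depths, and count each zone, the capsular edge and the surroundings separately.

Then check your sampling. Suppose a node holds 100 culturable bacteria, all inside, and you image 1% of it. You expect one sighting, so seeing none means little. Cut more, and compare your two lines by the intact bacteria in their lymphocyte zones.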